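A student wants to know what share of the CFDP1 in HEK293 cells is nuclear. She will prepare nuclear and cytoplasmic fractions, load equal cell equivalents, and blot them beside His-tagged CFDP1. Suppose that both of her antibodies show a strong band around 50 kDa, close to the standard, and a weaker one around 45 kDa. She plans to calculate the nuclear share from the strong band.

**1. How should she choose the band?**

Antibody agreement and closeness to a tagged standard cannot establish identity. She should knock down CFDP1, confirm depletion of its RNA, and blot equal loads of control and knockdown lysate with antibodies against unrelated regions. With total protein staining even, she should look for the band that weakens with all of them, using untagged CFDP1 to judge position. The 45 kDa band is the better bet, but so far that rests on visual comparisons in one mouse knockdown line.

**2. Why would two antibodies show a band that isn't CFDP1?**

The likeliest explanation is cross-reaction with something else in the extract. Nobody has established whether both bind the same off-target, or whether the His tag helps create the match in position. An acidic FLAG tag does slow CFDP1 more than its mass predicts.

**3. What should go into her calculation?**

If only the lower band falls, she should set the upper one aside as probably off-target and divide the lower band's nuclear signal by its nuclear plus cytoplasmic signal. If neither falls, she should withhold the calculation.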